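Anyone developing a DNA test with the enzyme Cas12a might assume that the fastest guide in clean buffer will be fastest in a sample. Yet unrelated DNA slows some guides far more than others, probably by detaining the enzyme at partial matches. Performance measured alone need not survive company that occupies the same machinery.

**Exercise**

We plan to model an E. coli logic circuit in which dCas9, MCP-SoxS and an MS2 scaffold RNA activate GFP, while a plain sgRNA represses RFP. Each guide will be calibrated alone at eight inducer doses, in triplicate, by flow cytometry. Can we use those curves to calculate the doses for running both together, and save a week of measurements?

**Solution**

The calculation treats two users of one resource as independent. Separate calibrations give each the whole supply, so they tend to overpredict joint performance. The activator-only culture is our clean buffer, and the sgRNA, like background DNA, can keep the protein busy. Calculated doses could deliver far too little GFP, however many replicates support them.

Plain sgRNA can remove much of the activation even when targetless, probably by loading dCas9 more effectively. Because labs' experiences differ, keep time for checking. Before calibrating, give both guides the same MS2 scaffold, placing the repressor downstream of its promoter, where SoxS recruitment doesn't prevent repression. Measure neither, each and both, then induce a targetless repressor across your dose range. Use only doses that leave GFP unchanged, since matched guides can still saturate dCas9.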